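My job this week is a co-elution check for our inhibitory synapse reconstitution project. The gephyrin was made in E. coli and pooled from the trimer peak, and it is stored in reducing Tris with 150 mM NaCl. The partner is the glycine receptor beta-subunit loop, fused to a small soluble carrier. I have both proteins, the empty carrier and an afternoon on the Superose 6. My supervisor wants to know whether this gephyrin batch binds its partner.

Seeing trimers in plain buffer makes me pause briefly. That combination fails when the aim is a complex with collybistin, even collybistin lacking SH3. For that assembly I would need gephyrin's higher oligomers or added brain lipids, and ideally both.

My partner, however, is the glycine receptor loop. It binds directly to gephyrin's E domain, and ordinary trimers bind it without lipid. The pool I was given suits the question, so I will do the usual experiment.

I will mix gephyrin with a modest molar excess of the loop fusion, incubate it on ice, spin it and inject it in the storage buffer. I will also run each protein alone at the same loading, and gephyrin with the empty carrier. Then I will put matching fractions on a gel. If the fusion moves into the gephyrin fractions while the empty carrier stays behind, I will report binding. I will rely mainly on the gel, since a small partner may barely shift such a large protein's peak.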